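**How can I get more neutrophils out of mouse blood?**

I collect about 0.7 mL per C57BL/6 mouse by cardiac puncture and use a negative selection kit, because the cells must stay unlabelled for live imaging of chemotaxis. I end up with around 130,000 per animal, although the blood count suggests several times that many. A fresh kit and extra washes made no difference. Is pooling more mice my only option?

**Best answer:** Try depleting the donors' platelets before bleeding. Platelets often cling to mouse neutrophils, which probably sends both into the discarded fraction, and washing clears only the free ones. With ethics approval, give about 2 µg/g of anti-GPIbα intravenously several hours to a day beforehand, handle the mice gently, and confirm a platelet drop above 90% using CD41. You might get two or three times as many cells. Evidence is sparse, so compare recovery (purified divided by starting neutrophils), activation and chemotaxis with isotype controls, although no downstream harm has been reported.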